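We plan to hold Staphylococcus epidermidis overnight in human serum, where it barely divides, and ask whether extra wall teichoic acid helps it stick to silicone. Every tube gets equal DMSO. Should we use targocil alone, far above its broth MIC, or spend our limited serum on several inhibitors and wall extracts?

Solvent effects on adhesion needn't worry you, since DMSO is matched. I'm more concerned that your dose comes from one environment and must work in another. Laboratory culture often makes organisms look easier to inhibit than they are. Cultured heartworm larvae, probably because they are frail, stop moving at doses that host-reared larvae tolerate.

Your broth MIC could flatter targocil too, and unchanged adhesion would then wrongly clear the polymer. For your species that is only a suspicion. However, in non-dividing S. aureus in serum, this export inhibitor leaves D-alanylated teichoic acid elevated even at 128 µg/ml, while inhibitors of the first enzyme, TarO, prevent the rise. Nobody knows why.

Take the second route. Try tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml separately, confirming survival by plating. Measure polymer and D-alanine from equal cell numbers, and interpret adhesion only where both stay at broth levels.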